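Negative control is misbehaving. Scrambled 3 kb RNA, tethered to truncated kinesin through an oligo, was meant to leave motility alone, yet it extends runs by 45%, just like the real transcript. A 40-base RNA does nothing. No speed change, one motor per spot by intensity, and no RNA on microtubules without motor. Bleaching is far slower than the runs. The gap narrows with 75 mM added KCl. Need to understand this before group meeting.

The control is probably working, and telling you that the extension comes from attaching a long RNA, whatever its sequence. My best bet is hidden rebinding. Even with negligible drag, a 3 kb RNA slows the motor's diffusion away from the microtubule, so it sometimes reattaches before the next frame and two runs are scored as one. Rebinding after about 30% of detachments gives a 45% increase with no speed change. A 40-base RNA is too small to matter, and salt would narrow the gap by slowing reattachment.

The other serious candidate is weak contact between the long RNA and the microtubule, perhaps bridged by magnesium. That could help retain a motor without holding RNA there alone, and it could also be salt sensitive, so the KCl result doesn't separate the two. Your intensity and bleaching checks already make multiple motors and photobleaching unlikely.

The most informative experiment is to put an unrelated cargo of similar hydrodynamic size on the same oligo, such as a PEG-coated particle carrying one motor. If it extends runs too, size is sufficient. If it doesn't, suspect an RNA contact, and try lowering free magnesium while keeping MgATP saturating, or adding excess unlabelled tRNA as a competitor. The gaps should last under a millisecond and merged runs remain exponential, so neither smooth tracks in faster movies nor a good single-exponential fit would exclude rebinding. If time is short, treat the conjugate with RNase, which should restore the baseline and confirm that the motor itself is unchanged.

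For group meeting, plot motor alone, 40-base, scrambled and real RNA at both salt concentrations, with uncertainty across replicates. The supported conclusion is that long RNA increases apparent run length, with no detectable sequence specificity in this construct. Present rebinding as the working explanation, and use the scrambled RNA as the baseline from here on. A specific effect is still possible in the full system, since a truncated motor with an oligo tether bypasses the tail and adaptors that would normally recognise the transcript.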